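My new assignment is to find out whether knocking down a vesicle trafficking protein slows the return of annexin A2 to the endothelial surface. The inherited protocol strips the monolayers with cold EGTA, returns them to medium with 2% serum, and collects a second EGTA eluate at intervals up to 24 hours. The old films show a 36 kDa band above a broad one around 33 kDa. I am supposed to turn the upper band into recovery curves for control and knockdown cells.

Those curves would mix delivery with destruction, since clipped protein drops out of the upper band. My first instinct is to block plasmin, but a chymotrypsin-like activity, probably in the serum, can make much of the 33 kDa material. Plasmin leaves a nearly identical fragment and matters more after stripping. I need to stop both.

I will strip for 20 minutes at 4°C with 10 mM EGTA in calcium- and magnesium-free Hank's solution. Recovery medium will contain 30 µM chymostatin, added fresh, and 0.66 µM α2-antiplasmin from the outset. I will probe eluates with a C-terminal antibody beside stripped-cell lysate, resolving 30–36 kDa well.

The evidence is only qualitative, so I want wells with neither inhibitor and each alone. A fragment that merely shifts or sharpens suggests continued cutting. I need almost nothing below 36 kDa before fitting curves.

Plasmin inhibition can also increase release of membrane-bound annexin A2, which could distort recovery. I will clear the medium at 2,000×g for 5 minutes, pellet at 17,000×g for 30 minutes, and blot that too.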